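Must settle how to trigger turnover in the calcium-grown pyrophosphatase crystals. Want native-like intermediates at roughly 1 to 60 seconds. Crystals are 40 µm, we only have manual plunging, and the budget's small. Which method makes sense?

I'd use a magnesium soak followed by timed plunges. Calcium supports pyrophosphate binding but inhibits hydrolysis, so exchanging it starts the native reaction cheaply. Diffusion into 40 µm crystals takes around a second and metal exchange may take longer, so expect your earliest reliable point at 3 to 5 seconds.

- Preload with roughly 0.1 to 1 mM pyrophosphate in minimal calcium, watching for precipitate. Freeze some as time zero and confirm substrate is bound.
- Rinse briefly without calcium, then move into a large drop containing 20 to 50 mM MgCl2 and cryoprotectant. Adding 1 to 5 mM EGTA helps remove calcium at neutral pH or above, but readjust the pH.
- Plunge at 3, 10, 30 and 60 seconds, plus a ten minute endpoint, using three similarly sized crystals each. Film it on a phone to get the true times.
- Follow calcium's departure with anomalous maps, collecting near 1.9 Å wavelength.

Chemistry is probably much faster than exchange, so you may see mostly substrate and product mixtures. If so, soak at 4 °C or lower the pH, accepting weaker EGTA binding. Manganese is useful for locating incoming metals, and fluoride can trap a substrate complex in family I enzymes, though both are less native. Photocaging only justifies its cost if you need subsecond points and can automate freezing.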